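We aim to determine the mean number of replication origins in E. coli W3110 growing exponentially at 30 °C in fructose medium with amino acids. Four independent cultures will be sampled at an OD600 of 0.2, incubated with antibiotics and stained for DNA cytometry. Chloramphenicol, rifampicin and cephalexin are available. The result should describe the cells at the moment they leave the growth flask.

Samples will receive rifampicin (300 µg/ml) and cephalexin (36 µg/ml) simultaneously and incubate for four hours, or longer if histograms are still changing. The endpoint is Σ n·f(n), where f(n) is the proportion of cells containing n chromosomes.

Chloramphenicol will not be substituted. Despite arresting translation rapidly, it lets initiation persist, so even crisp peaks may overstate origins by around a quarter. Because this is not seen consistently across laboratories, one culture will also supply a chloramphenicol (200 µg/ml) plus cephalexin sample for comparison, reported separately as an upper bound.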